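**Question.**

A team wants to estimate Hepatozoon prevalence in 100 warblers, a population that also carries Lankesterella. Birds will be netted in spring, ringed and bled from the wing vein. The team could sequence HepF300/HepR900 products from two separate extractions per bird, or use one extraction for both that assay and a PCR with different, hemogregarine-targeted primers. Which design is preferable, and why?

**Model answer.** In the first design, every negative depends on the same primers sampling a mixture fairly. Copying efficiency varies with sequence, and the variation is reproducible, so replicates can agree and both be wrong. When plant transposon insertions are mapped by PCR, one end of a real insertion can go unseen despite deep sequencing, probably because nearby sequence hinders amplification or alignment. If Hepatozoon is the disadvantaged template here, co-infected birds will be scored as having Lankesterella alone, and prevalence will come out low.

There is good reason to suspect this. In mixed reptile infections, HepF300/HepR900 amplify eimeriorinids in preference to the Hepatozoon they were designed for, and can give a clean single trace. The behaviour in birds needs checking, so the second design is preferable. The team should confirm that its second assay detects avian Hepatozoon, run known mixtures through both assays, and treat every Lankesterella read as "Hepatozoon undetermined" until the independent result is in.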